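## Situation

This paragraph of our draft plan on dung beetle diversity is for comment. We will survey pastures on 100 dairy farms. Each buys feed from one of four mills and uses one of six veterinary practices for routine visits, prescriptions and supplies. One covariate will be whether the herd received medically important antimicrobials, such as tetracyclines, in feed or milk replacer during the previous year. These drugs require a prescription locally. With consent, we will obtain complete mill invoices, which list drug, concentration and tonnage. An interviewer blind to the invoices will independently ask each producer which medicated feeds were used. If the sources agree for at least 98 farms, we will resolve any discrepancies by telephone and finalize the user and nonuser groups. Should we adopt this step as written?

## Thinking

Agreement between invoices and a blinded interview sounds persuasive, provided each source can catch what the other misses. Mill records make a good reference where all medicated feed passes through the mill. I am not sure that holds on a dairy farm.

Forgetting a medicated mill ration would produce a disagreement, so the design catches that. Blinding prevents the interviewer from steering answers toward the invoices. Confusing ionophores with medically important drugs should also be resolvable, since the invoices name the compound.

But the definition includes milk replacer. From what I know of dairying, these drugs are largely kept out of lactating cows' rations because of milk residues, so use in feed is concentrated in calves. Replacer often comes in bags from a separate supplier, and medication can be mixed into it on the farm. The veterinary practices here provide supplies as well as prescriptions. A complete set of mill invoices could therefore omit an important route.

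Would the interview catch it? Sometimes, but a producer asked about medicated feeds may think of mill deliveries and overlook the calves' milk, especially if someone else rears them. Both sources would then say no for the same exposed farm. They could agree on all 100 farms while misclassifying many users, and telephoning about discrepancies would never reach those cases. I cannot say how common this is locally, but I am confident that the agreement threshold cannot exclude it.

The prescription requirement offers a way through. Wherever the product was bought, lawful use should leave a veterinary record, and there are only six practices to approach. A prescription does not prove that the drug was fed, but it identifies whom to ask about which product.

I would not adopt the step as written. I would extend consent to the practices' prescribing and dispensing records for all 100 farms, covering anything valid for use in feed or replacer that year. The groups should be finalized only after unmatched prescriptions are checked with whoever feeds the calves.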